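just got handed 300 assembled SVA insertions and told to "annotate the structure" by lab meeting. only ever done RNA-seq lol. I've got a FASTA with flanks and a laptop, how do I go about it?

Run RepeatMasker, find the insertion boundaries, and make a table with one row per insertion. A laptop is plenty, and you should allow a day or two.

A complete SVA reads, from 5′ to 3′, as a hexamer repeat, an Alu-like region, a variable tandem repeat (VNTR), SINE-R and a poly(A) tail, usually totalling 1 to 3 kb. It normally sits between two copies of a short target-site duplication (TSD).

1. Ask how long the flanks are and which species this is. Install RepeatMasker, TRF, BLAST and seqkit through Bioconda (use WSL on Windows).
2. Assuming human, run RepeatMasker -species human -s -gff yourfile.fa, with the appropriate Dfam library installed. The .out file gives subfamily, strand and consensus coordinates. Merge adjacent SVA hits, because the VNTR often splits one element into several.
3. Reverse-complement minus-strand records so that everything reads the same way.
4. Mark the Alu-like and SINE-R regions by BLASTing against those parts of an SVA consensus from Dfam. Use TRF for the hexamer and VNTR, or simply measure the VNTR as the gap between those two regions.
5. Find the poly(A) tail, then compare about 50 bp around each junction for a matching direct repeat, typically 7 to 20 bp. Record "not found" when there isn't a convincing one.
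6. Flag extra sequence inside the TSDs but outside the SVA as a possible transduction, meaning DNA carried from the parent locus. UCSC BLAT can suggest its origin, though some hits may be other insertions carrying the same segment. At the 3′ end, record even 10 bp or so, ignoring poly(A) and isolated substitutions in it, since a transduction can be just the parent's TSD. These are too short for BLAT, so label them "unresolved" until you can compare them with candidate parents' flanks.

Do five by hand before scripting the rest. Missing 5′ ends are common and usually real, and a 5′ match to MAST2 marks the known SVA_F1 group. If installation fights you, the Dfam website's sequence search will get you through those first examples.

For lab meeting, bring the table, a length histogram and a plot with one horizontal bar per insertion, coloured by domain and aligned at the 3′ end.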